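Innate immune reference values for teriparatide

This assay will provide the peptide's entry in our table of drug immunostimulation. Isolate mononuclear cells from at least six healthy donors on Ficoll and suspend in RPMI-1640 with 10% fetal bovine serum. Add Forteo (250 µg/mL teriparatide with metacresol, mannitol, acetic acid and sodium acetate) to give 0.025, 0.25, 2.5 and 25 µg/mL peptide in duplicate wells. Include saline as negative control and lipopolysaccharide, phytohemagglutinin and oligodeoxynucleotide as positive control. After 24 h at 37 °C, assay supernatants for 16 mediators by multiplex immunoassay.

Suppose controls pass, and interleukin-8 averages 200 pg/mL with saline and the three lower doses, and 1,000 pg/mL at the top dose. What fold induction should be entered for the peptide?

Dosing from a finished product delivers the excipients in step with the peptide. Reaching 25 µg/mL from a 250 µg/mL stock makes the culture 10% formulation by volume. Forteo contains about 3 mg/mL metacresol, so these wells receive roughly 0.3 mg/mL, or 3 mM, along with mannitol and acetate. That much phenolic preservative can stress or injure mononuclear cells, and interleukin-8 is readily released under chemical stress. Saline controls for none of this. A response confined to the top dose fits the excipients at least as well as the peptide, since both are diluted tenfold at the next step.

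No fold induction should yet be entered for teriparatide itself. The fivefold rise (1,000/200) can be recorded only as the response to Forteo at 10% by volume, with no induction at 2.5 µg/mL peptide or below.

To obtain the peptide value, test peptide-free formulation buffer at matching dilutions in the same donors, ideally alongside excipient-free teriparatide, and measure viability. Calculate induction against the matched vehicle. If buffer alone also gives about 1,000 pg/mL, the entry is about onefold.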